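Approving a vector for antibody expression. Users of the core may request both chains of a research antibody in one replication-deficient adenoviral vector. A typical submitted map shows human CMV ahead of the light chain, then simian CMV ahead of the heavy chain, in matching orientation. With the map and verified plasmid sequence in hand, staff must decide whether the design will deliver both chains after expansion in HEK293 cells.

Quick approval would overlook possible near-total loss of the light chain gene within three passages.

1. Substitute EF1α for simian CMV, because the two CMV promoters can recombine even at about 61% identity. Use different polyadenylation signals too, although these alone are insufficient.

2. Compare digests of final-passage viral DNA and plasmid, because few constructs support this remedy. Look for new bands or a depleted light chain fragment.

3. Divide the viral light-chain-to-backbone copy ratio by the plasmid's ratio, because titre conceals deletion. This caps the intact fraction. Rebuild if it is low.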